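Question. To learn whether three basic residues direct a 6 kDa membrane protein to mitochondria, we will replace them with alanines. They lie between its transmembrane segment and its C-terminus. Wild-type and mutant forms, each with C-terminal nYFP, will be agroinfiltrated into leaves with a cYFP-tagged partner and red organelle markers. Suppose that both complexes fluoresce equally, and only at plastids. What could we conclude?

Model answer. The mutation is being judged in a molecule that already bears a second alteration, right beside it. If a label interferes with the function under test, it can hide a mutation's effect. In worms, a fluorescent tag slightly weakens the protein LIN-28, so deleting the elements that restrain its production seems harmless, although untagged animals develop abnormally.

Here the 18 kDa fragment may already mask the basic residues. Removing them would then change nothing, and we would wrongly call them dispensable. We can conclude only that these particular fusions meet at plastids.

A complex can fluoresce in both reciprocal pairings yet reach mitochondria in only one. Image both against every marker, starting at a total OD600 of 0.3 and titrating. Then compare wild type and mutant with N-terminal tags. If masking is responsible, the wild type should gain mitochondrial signal and the mutant should lack it. Seek confirmation by immunolocalising the untagged proteins.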